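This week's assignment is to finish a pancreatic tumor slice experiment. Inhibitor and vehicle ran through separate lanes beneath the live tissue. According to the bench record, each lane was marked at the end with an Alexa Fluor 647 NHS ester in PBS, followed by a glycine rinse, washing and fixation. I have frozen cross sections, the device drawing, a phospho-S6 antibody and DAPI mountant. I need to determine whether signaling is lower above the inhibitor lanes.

I will rehydrate and stain as usual, then image the lane marker and phospho-S6 together in the mounted sections. The label's chemistry makes that safe, because an NHS ester forms covalent bonds with tissue proteins, and the excess was quenched and washed out.

I would work differently if the lanes had been marked in live tissue with Hoechst or SYTOX Green. Those dyes can remain localized through sectioning and then spread to every nucleus on contact with buffer. I would have to photograph dry sections and align the staining afterward. Here the marker is anchored, and the DAPI in the mountant carries no delivery information, so that extra round would gain me nothing.

I will check the far-red bands against the device drawing and mark their centers with the phospho-S6 channel hidden. At each center I will place a strip of the same width and depth, divide phospho-S6-positive area by tissue area, and compare inhibitor lanes with vehicle lanes. I will not treat the gaps as untreated controls, since inhibitor may have diffused into them.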